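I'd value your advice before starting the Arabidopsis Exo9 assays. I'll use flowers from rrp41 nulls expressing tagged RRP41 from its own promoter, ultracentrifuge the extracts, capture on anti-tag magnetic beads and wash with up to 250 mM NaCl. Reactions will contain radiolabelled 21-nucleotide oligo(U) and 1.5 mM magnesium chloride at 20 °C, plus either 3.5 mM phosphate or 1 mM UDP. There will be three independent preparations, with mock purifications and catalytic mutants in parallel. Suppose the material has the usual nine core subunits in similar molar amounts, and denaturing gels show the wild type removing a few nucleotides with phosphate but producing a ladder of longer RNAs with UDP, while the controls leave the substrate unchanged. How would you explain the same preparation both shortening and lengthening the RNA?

I'd begin with the chemistry of RRP41, which belongs to the RNase PH family. These enzymes use inorganic phosphate to attack the last phosphodiester bond, releasing a nucleoside diphosphate. For oligo(U), that means RNA of length n plus phosphate gives RNA of length n − 1 plus UDP. One phosphate linkage is exchanged for another of similar energy, so the equilibrium is fairly balanced and concentrations can set the direction. Either 3.5 mM phosphate or 1 mM UDP should be in vast excess over the product released from a trace of labelled RNA.

I do wonder whether the tag could also capture unassembled RRP41, leaving me crediting the complex with the free subunit's activity. But native-promoter expression limits any surplus, and similar molar amounts of all nine subunits argue against a large free pool. A small pool would have to be exceptionally active to dominate, which seems unlikely because these subunits normally rely on their ring neighbours to bind RNA productively. Gel filtration could formally confirm that activity travels with Exo9, but the explanation for the two directions doesn't depend on it.

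Could a contaminant, such as chloroplast polynucleotide phosphorylase or a uridylyltransferase, be making the ladder? I'd expect it in the mock or mutant preparations too, and a uridylyltransferase would need UTP. Losing both reactions when RRP41's catalytic residues change points strongly to one active site.

So I'd explain the result as reversible phosphorolysis by RRP41 within Exo9. With excess phosphate, it removes nucleotides from the 3′ end as UDP. With excess UDP and little phosphate, it adds UMP residues and releases phosphate, producing the ladder. I'd go ahead as planned, bearing in mind that extension under these conditions doesn't establish tailing in the plant, where phosphate generally exceeds nucleoside diphosphates and should favour trimming.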